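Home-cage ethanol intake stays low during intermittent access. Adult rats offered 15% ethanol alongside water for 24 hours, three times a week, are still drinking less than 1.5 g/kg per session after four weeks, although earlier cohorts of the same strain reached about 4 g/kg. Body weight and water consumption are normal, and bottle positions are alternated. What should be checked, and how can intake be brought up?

The likeliest cause is a difference in the animals, since intake varies considerably between suppliers, colonies and batches of one strain. Compare source, sex and starting age with the earlier cohorts, and look at individual values. A few good drinkers among many low ones suggests animal variation, while uniformly low intake makes a shared procedural cause worth pursuing.

Rule out the solution and bottles first, because that takes only a day. Make fresh ethanol from undenatured stock, confirm that the sippers flow, and check the spill correction and calculation. At 15% v/v, ethanol is about 0.118 g/ml, so a 400 g rat needs roughly 13.5 ml to reach 4 g/kg. Then look for changes in chow, housing, lighting or room disturbance, and restore the earlier conditions. Diet is easily overlooked.

To raise intake, house rats individually, present bottles at dark onset, and offer 10% for two weeks before stepping back up to 15% and then 20%. If that fails, add 2% sucrose and fade it over two to three weeks, although intake may fall as it goes and sweetener history can complicate reward studies.

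If drinking remains low, order from the original colony with about a third extra to allow for low drinkers, or use an alcohol-preferring line.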